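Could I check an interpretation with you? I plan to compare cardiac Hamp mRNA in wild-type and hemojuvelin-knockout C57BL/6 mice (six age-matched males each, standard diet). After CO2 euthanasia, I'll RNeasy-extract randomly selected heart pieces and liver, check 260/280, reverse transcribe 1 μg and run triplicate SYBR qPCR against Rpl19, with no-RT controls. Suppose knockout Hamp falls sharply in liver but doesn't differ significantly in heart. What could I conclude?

The interpretation depends on whether a random piece represents the heart. That is a reasonable assumption for liver, but cardiac Hamp is very unevenly expressed, being concentrated in the atria, particularly the right atrium, and much lower in ventricular muscle. The difference is roughly one to two orders of magnitude or more.

This is large enough to change the answer. As an illustration, with fiftyfold enrichment, a piece drawing just 10% of its RNA from right atrium would read about six times higher than pure ventricle. Chance inclusion of atrial tissue among six mice could easily conceal a twofold or threefold genotype effect. If every piece happened to be ventricular, the comparison would be more consistent but would miss the region with the highest expression. Rpl19, purity ratios, technical triplicates and no-RT controls would look satisfactory in either case.

A second issue is that hemojuvelin knockouts accumulate iron even on standard diet, including in the heart. Iron loading or associated stress could raise cardiac Hamp and offset some loss of hemojuvelin signalling. Close cancellation is less likely than masking by sampling variation, but it limits claims about mechanism.

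The result would confirm that hemojuvelin is needed for normal hepatic Hamp expression, while leaving the cardiac question unresolved. It would not show that cardiac Hamp is unchanged or independent of hemojuvelin, even though that may be true. The remedy is to dissect the right atrium and a defined ventricular region separately from every mouse, or to homogenise whole hearts with both atria intact, and report the fold change with its confidence interval. Existing cDNA can be checked for atrial content using Myl7 or Sln, with Bmp10 for right atrium. Hamp tracking those markers would indicate that the cut is driving the measurement.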